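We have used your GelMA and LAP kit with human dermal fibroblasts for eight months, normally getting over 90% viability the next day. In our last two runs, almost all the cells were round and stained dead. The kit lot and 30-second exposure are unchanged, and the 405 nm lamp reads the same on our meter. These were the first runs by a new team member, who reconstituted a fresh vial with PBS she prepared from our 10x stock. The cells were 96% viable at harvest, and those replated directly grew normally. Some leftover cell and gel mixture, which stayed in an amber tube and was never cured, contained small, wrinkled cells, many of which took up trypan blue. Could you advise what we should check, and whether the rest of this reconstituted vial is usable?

The likeliest cause is that the PBS was used at 10x or underdiluted. Small, wrinkled cells in the uncured mixture point to hypertonic damage and exclude light exposure as its cause, while the healthy replated cells clear the harvest.

Please review the dilution with your colleague (one part stock to nine parts water) and measure that PBS. It should be about 280 to 310 mOsm/kg, or match trusted 1x PBS in conductivity. Check that the pH is about 7.2 to 7.4 too. Without a meter, put spare cells in each buffer for 15 to 30 minutes and compare shrinkage and trypan blue uptake.

We would not use the rest of this vial with cells, since diluting the salt would also dilute the GelMA and LAP. Keep it for casting practice, and set aside anything else made with that PBS. Reconstitute a fresh vial in purchased sterile 1x PBS, and check next-day viability in a small test gel before a full run.

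If the PBS is correct, check the LAP calculation and that the solution cooled to 37 °C before the cells went in. Should a fresh vial also fail with trusted PBS, send us the lot number and your results so we can investigate.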